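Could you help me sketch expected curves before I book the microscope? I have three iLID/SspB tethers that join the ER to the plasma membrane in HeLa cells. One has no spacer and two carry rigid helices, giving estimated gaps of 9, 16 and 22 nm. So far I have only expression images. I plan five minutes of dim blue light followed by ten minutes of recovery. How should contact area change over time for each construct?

Draw the 22 nm curve rising first, falling last and settling highest, with the 16 nm curve in between. Keep that order after peak normalization, and expect larger patches in similar numbers.

A shared photoswitch suggests identical recovery, and effective concentration suggests that the shortest tether holds longest. Both mislead, because lengthening a rigid spacer makes contacts more persistent. Extra reach may engage more tethers, although that is unproven.

Book a longer session, too. Even without a spacer, expect a recovery half-time of roughly six minutes under dim light.

Compare cells at matched illumination and expression, since extra protein also enlarges contacts. Segment the plasma membrane partner with top-hat filtering and Otsu thresholding, excluding pre-existing intracellular puncta. Fit the rising area fraction to A₀ + ΔA(1 − exp(−k_on·t)). Image recovery with non-activating light and fit P + (A_peak − P)exp(−k_off·t), leaving the plateau P free. Report both half-times, ln2/k, and the residual fraction, (P − A₀)/(A_peak − A₀). Record until each plateau is stable, because the size of the differences must come from your own cells.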